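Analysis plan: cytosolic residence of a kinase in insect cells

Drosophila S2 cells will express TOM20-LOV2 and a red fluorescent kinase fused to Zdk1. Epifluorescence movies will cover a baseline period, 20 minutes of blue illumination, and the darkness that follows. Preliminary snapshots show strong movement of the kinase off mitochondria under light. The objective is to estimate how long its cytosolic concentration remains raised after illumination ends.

We will establish whether each cell recovers before estimating how quickly. LOV2 resets within tens of seconds, but the plain anchor tends to aggregate and may leave cargo stranded.

A pilot will use the full exposure and at least 30 minutes of darkness. Cytosolic signal will be the bleach-corrected minimum in a region avoiding the nucleus and dense mitochondria. From baseline, fully lit and final values, we will calculate R = (F_lit − F_end)/(F_lit − F_base). Recovery will require R near 1 and visible return to mitochondria, and aggregates will be noted.

Evidence for poor recapture is limited to one cargo in one human line, so we will retain our anchor if recovery is complete. Otherwise, we will insert moxBFP, flanked by coiled-coil linkers, between TOM20 and LOV2, imaging it last to avoid activating LOV2. Because about half the cells may still fail, we will at least double the number recorded.

Decays will be fitted individually with free rates and plateaus. Failures will be counted separately, since averaging would suggest uniform partial recovery.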